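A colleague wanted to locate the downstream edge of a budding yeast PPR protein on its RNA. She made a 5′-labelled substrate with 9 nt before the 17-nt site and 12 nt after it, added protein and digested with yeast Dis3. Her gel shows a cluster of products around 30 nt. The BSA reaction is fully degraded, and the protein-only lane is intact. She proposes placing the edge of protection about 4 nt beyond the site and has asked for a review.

Accept her reading and keep the tailed substrate. Tails are a concern when PNPase uses one to engage and then runs through a bound site, leaving a false negative. A first test with that enzyme therefore calls for only 0–1 nt downstream. She used Dis3, however, and it has visibly stopped. Removing the tail would erase the size change she needs.

The expected length is the upstream flank plus the site plus 3–5 nt. Here that gives 9 + 17 + 3–5, or 29–31 nt, which matches her cluster.

To finish, she should size the products against an RNA ladder, confirm that they strengthen with protein dose, and verify that a similar nonbinding RNA yields none. The 3–5 nt allowance has a narrow basis, and stalling varies between laboratories, so a short time course should check that the endpoint holds. She can then report it as the boundary of protection against Dis3 in vitro, which may lie beyond the last nucleotide the protein touches.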